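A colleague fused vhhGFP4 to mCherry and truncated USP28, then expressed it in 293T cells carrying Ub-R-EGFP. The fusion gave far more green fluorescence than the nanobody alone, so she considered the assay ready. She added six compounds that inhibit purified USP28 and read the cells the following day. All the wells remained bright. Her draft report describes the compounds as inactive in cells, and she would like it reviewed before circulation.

Rebuild the fusion with R35Q in the nanobody before judging these compounds. The residue is the arginine immediately preceding the conserved framework 2 tryptophan. Unmodified vhhGFP4 binds so tightly that an attached deubiquitinase can protect the reporter almost fully without cutting ubiquitin. Her wells could therefore stay bright despite complete inhibition. The nanobody-only control gives false reassurance because it protects less than a fusion carrying dead enzyme. Subtracting the dead fusion's signal would leave hardly any window.

She should compare active USP28, catalytically dead USP28 and no enzyme on both nanobodies, at matched mCherry levels. The aim is a bright active fusion beside a dim dead one. If the dead R35Q fusion remains bright, she can try E103Q instead. She should avoid combining the mutations, since that loses the benefit of recruitment.

Once a validated inhibitor lowers EGFP, she can titrate all six compounds in stable pools for 16–24 hours and counterscreen against another tethered deubiquitinase. Until then, the report should describe their cellular activity as undetermined.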